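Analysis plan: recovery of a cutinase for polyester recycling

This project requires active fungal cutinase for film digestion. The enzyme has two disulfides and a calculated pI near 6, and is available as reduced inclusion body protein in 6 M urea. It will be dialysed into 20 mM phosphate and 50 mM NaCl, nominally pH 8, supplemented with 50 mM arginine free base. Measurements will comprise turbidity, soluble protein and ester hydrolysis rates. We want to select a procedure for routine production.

The primary comparison will be between untitrated and titrated buffer. Arginine base shifts this formulation to approximately pH 10–10.5, and routine correction to 8 would discard a possible source of protection against aggregation before it had been tested.

Arginine (8.71 g/L) will therefore be added after the phosphate is at pH 8.0. One arm will receive no acid, and two will be adjusted to pH 9 and 8. Arms will be labelled by their pH measured at dialysis temperature. Material permitting, arginine-free carbonate at the untitrated pH will show whether alkalinity alone suffices, which the sparse existing evidence leaves open.

Equal protein inputs, diluted stepwise with fresh urea solutions to at most 0.5 mg/mL, will undergo dialysis in separate cold baths for 16 hours, plus 8 hours after a buffer change.

The deciding outcome will be total activity, calculated as supernatant units per mL multiplied by recovered volume, with assay pH held constant. Turbidity at 340 nm, solubility and non-reducing gels will be secondary, since none proves correct folding. The bulk stock will be reserved until this analysis is complete.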